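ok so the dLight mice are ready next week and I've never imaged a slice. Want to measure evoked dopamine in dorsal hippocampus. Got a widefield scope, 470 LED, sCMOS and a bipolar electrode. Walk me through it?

Start with a dLight-expressing striatal slice if you can get one. Dorsal hippocampal dopamine signals are small, so you'll want to prove the rig works on something easy.

1. Cut 300 µm slices, recover for 30 minutes at 32 to 34 °C, then rest them for another 30 at room temperature in the dark.
2. Perfuse gassed ACSF containing 2 to 2.4 mM calcium at 2 mL/min and about 32 °C. Anchor the slice well, since movement mimics signals.
3. Use a GFP filter set and a 10x or 20x water objective. Place the electrode in an expressing area of CA1 and focus just below the surface.
4. Start at 20 frames per second with 4 by 4 binning. Use modest light, avoid saturation, and trigger the camera and stimulator from one clock.
5. Record five seconds of baseline and 15 seconds afterwards. One pulse should work in striatum. In hippocampus, try 20 pulses at 20 Hz, each 0.2 to 0.5 ms and 100 to 300 µA.
6. Average five to ten trials, two to three minutes apart, with the LED off between them. Interleave unstimulated trials to correct for bleaching.
7. Subtract the camera's dark offset and calculate ΔF/F in a region beside the electrode. The response may be around 1% or less.
8. Finish with an antagonist, using 10 µM SCH 23390 for dLight1 variants. This matters because trains also change flavoprotein autofluorescence at these wavelengths. TTX at 1 µM tests spike dependence but removes both signals.

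If you see nothing, apply 10 µM fresh dopamine with ascorbate. No response points to expression or optics. If that works, try a longer train, another site or 10 µM nomifensine to slow uptake.

Much of the dopamine here probably comes from locus coeruleus axons, and dLight also responds weakly to noradrenaline, so identifying the source will take selective stimulation or silencing.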